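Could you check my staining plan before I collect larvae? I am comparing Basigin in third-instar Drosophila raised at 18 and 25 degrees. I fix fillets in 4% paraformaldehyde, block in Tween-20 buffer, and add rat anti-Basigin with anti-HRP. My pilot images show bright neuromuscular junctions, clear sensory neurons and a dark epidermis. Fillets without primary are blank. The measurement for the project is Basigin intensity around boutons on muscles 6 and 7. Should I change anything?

Keep fixing first, and collect your larvae. That order is adequate for Basigin at neuromuscular junctions, which is where you are measuring it.

The order becomes a problem when the question concerns the epidermis. With this rat antibody, fixed fillets can lack epidermal signal even though the protein is present and nearby neurons stain well. Seeing that pool takes 15 minutes of primary antibody on the live fillet before fixation. Your bouton measurement does not depend on it, so you have no reason to add that step. Just avoid describing the dark epidermis as Basigin-negative.

Fix both temperature groups for the same time, and stain them together with one antibody mix. Stay with Tween-20 in every detergent-containing buffer, since the antibody is reported to need it in place of Triton X-100. Include no-primary fillets, choose settings that leave the brightest boutons unsaturated, and hold those settings constant. Then outline the junctions using anti-HRP, subtract background, and compare the groups with each larva as one replicate.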